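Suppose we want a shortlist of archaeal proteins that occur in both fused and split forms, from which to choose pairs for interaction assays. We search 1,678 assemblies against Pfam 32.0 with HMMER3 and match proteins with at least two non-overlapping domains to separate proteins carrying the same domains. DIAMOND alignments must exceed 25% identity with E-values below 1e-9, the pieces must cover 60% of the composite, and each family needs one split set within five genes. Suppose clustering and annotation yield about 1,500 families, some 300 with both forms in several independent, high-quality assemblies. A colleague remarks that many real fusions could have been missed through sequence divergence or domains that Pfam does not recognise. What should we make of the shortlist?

The colleague's concern is about sensitivity, and the mechanism is real. Archaeal proteins are unevenly represented in Pfam, and a composite with only one recognised domain never enters the search. Distant homologues can also fall below 25% identity, while short pieces may fail the E-value threshold. The losses could be substantial, especially among rapidly evolving or lineage-specific proteins.

What matters is whether those losses damage the intended use. Missing one family does not weaken the evidence for another that was found. To spoil a shortlist for interaction assays, the filters would have to leave too few candidates, or exclude the particular class of protein being sought. No such class is specified, and 300 well-supported families are probably far more than can be tested. The omissions would matter for estimating how common fusion is, or for claiming that a lineage lacks it.

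False entries would be more costly. A sequencing frameshift or a gene-calling error can turn one gene into two apparent neighbours, which would satisfy the proximity rule perfectly. However, finding both forms in several independent, high-quality assemblies makes sporadic errors an unlikely explanation for much of this subset. Common domains can also link the wrong paralogues, although the coverage and neighbourhood requirements limit this. Because only one split set per family has to be close together, the pair chosen for cloning should be one that actually meets that condition.

The shortlist is therefore fit for its purpose, provided it is described as a conservative sample favouring conserved, recognisable domains. Selection should start with the roughly 300 families, preferring neighbouring genes with intact domains that together cover most of the composite. These are good candidates for physical interaction, which the assays will then test. There is no need to broaden the search first.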